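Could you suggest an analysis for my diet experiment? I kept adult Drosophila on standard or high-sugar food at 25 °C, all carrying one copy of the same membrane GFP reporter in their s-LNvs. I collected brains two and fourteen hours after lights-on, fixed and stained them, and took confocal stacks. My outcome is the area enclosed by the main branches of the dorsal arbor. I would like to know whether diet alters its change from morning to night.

Images like yours arise when fixative stabilises the tissue and antibodies reveal the reporter in whatever remains. In s-LNv terminals, the main branches keep their layout, while the numerous thin filopodia on the boutons are lost. Anyone counting those protrusions needs freshly dissected, unfixed brains. Your outcome is the area spanned by the main branches, so your stacks are suitable. Fixation also has the advantage of capturing many flies at each time point.

I would proceed as follows.

1. Confirm from your records that all four groups were processed and mounted alike. Membrane-targeted reporters and temperature may influence remodelling, and your design already holds both constant.
2. Have a colleague replace the file names with codes. While blinded, exclude torn or crushed specimens and stacks that cut off part of the arbor.
3. Check the pixel calibration and the orientation of each brain, then make a maximum-intensity projection through the whole dorsal terminal.
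4. Define the start of the terminal by one landmark, such as the first major dorsal branch point. Mark the main branches beyond it, draw the smallest convex polygon that contains them, and record its area in square micrometres.
5. Average the two hemispheres when both are usable, so that every brain supplies one observation.
6. Plot those values by group and fit a linear model with diet, time and their interaction. Include collection batch if there was more than one. Inspect the residuals, and consider log areas if the scatter grows with the mean.
7. Calculate the morning mean minus the night mean for each diet. Subtract the standard-food change from the high-sugar change and report that contrast with its 95% confidence interval. This interaction answers your question, whereas a significant change on only one diet would not.

Describe the result as an effect on gross arbor spread. You can start on the images you already have.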